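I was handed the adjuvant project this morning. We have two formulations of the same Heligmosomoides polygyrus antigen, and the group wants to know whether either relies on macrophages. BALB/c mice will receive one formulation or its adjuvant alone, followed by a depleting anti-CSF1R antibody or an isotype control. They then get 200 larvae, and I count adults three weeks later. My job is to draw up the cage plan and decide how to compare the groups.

Before allocating cages, I need to ask which mice will still be there to count. The larvae rupture back into the lumen around days 7–9, and mice with impaired monocytes or macrophages can die bleeding at that stage. Vaccination can spare CCR2 knockouts, but broader depletion with clodronate can kill over half of even vaccinated animals. I have little to go on for this antibody and strain.

So I'll pilot depletion in vaccinated, unvaccinated and uninfected mice, and check that gut macrophages really fall. We need humane endpoints first, then close checks of weight, pallor, posture and stool on days 6–10, with necropsies of any casualties. If mice die, I'll add matched cages for days 5–6, accepting that those only show establishment and recruitment.

I can't let the answer hang on an interaction that needs depleted adjuvant controls. For each formulation, I'll estimate the burden difference between depleted and isotype-treated vaccinees, with a confidence interval. Isotype-treated adjuvant controls will verify the infection.

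My spreadsheet also needs a survival column. An empty group gets "unavailable", and a mean from two or three survivors gets a warning about bias.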